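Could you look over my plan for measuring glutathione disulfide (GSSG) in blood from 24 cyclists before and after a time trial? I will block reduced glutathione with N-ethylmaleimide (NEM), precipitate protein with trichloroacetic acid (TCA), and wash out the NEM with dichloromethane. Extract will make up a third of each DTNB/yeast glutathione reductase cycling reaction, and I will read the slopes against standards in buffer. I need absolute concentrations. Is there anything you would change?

Change the solvent to octanol. Under these conditions dichloromethane costs about half the cycling rate, so your samples could read twofold low against buffer standards. Chloroform and ethyl acetate cost more, while octanol preserves nearly all of it. Those losses are known for neutralized standards, and their size in acidic blood extracts is less certain. Dissolved solvent probably inhibits the enzyme, but octanol works whether or not that explanation holds. Keep the TCA, extract three times with five volumes of octanol, discard each upper layer, neutralize, and calibrate with identically processed standards.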